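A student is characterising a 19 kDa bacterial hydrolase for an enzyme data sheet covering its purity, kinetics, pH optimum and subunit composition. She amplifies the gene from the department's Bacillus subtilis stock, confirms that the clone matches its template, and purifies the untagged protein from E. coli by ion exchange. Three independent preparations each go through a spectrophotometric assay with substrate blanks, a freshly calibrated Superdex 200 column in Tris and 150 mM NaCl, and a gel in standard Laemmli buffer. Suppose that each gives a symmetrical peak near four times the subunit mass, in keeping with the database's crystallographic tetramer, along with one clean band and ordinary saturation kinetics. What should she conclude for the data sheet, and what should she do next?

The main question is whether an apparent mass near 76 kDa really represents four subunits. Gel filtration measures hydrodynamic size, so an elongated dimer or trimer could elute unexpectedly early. The crystal makes four an attractive answer, so it is worth asking what she could claim without having seen it. She would have an approximate size, compatible with several shapes and subunit counts. The error can run either way, since a hexamer that comes apart during the run could elute late, and interconverting forms can travel together. Fresh calibration and repeat preparations remove none of this. The database adds a candidate, but it does not establish which assembly her strain's enzyme favours in this buffer. Because subunit composition is one of the sheet's stated results, that gap deserves a direct measurement.

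For now she should record an active enzyme, homogeneous by SDS-PAGE, with its kinetic constants and an apparent mass of roughly 76 kDa, leaving the stoichiometry provisional. She should then repeat the separation with multi-angle light scattering at several loading concentrations. A steady mass near 76 kDa would support a tetramer, whereas a different or shifting mass would point to another assembly or a mixture.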